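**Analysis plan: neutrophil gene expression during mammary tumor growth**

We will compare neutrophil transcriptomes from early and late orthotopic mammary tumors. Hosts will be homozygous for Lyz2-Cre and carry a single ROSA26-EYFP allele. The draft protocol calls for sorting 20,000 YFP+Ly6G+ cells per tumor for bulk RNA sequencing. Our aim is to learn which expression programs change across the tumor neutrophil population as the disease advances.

**Cell definition.** We will replace the draft gate with live CD45+CD11b+Ly6G+ cells, a population that may include granulocytic suppressor cells. Requiring YFP could discard most of our material. In one mammary model, hosts with these alleles plus stabilized β-catenin show YFP in only about 20% of tumor neutrophils, less than in lung. Tumor monocytes and macrophages reach about 50%, while alveolar macrophages approach 100%. A labeled minority could leave us short of RNA and might not represent the rest.

**Pilot.** Because laboratories disagree on these fractions, we will measure labeling in about three reporter mice at each stage. Cre-negative tumor-bearing mice will supply thresholds for each population and tissue. Alveolar macrophages, processed in the same way, will confirm that we can detect YFP.

**Yield.** Expected yield is the number of neutrophils per tumor multiplied by sort recovery. Any YFP-restricted sample requires a further multiplication by our measured labeled fraction.

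**Primary comparison.** We will record YFP during sorting and build both early and late libraries from antibody-defined neutrophils, whatever their fluorescence.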